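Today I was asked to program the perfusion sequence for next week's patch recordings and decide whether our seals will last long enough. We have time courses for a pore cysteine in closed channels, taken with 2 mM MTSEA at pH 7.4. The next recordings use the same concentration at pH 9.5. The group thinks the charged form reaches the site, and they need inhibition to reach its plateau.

I'll start with the charged fraction, 1/(1 + 10^(pH − pKa)). With pKa near 8.5, it falls about tenfold. That tempts me to budget ten times the exposure, which might make me abandon a feasible experiment.

But 2 mM could be nearly saturating, with bound reagent apparently waiting for the cysteine to become exposed. Then τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. I can't count on extra thiolate to shorten the run either, since faster chemistry barely helps when exposure is limiting.

My provisional budget is therefore twofold slowing. Four to five of those longer time constants means cumulative exposure of eight to ten times our present τ, extended if there is no plateau.

That guess rests on thin evidence, so the first recordings will cover 2 and 0.1 mM at both measured pH values. I'll plot τ against 1/C, taking τmin from the free intercept and K from slope divided by intercept. If the charged concentrations put everything on one rising line, that line will set the final schedule.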